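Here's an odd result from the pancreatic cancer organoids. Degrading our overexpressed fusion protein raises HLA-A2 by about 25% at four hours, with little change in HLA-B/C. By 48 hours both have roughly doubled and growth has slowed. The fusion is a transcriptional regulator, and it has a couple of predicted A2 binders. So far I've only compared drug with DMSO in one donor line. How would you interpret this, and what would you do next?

I suspect two effects. The early, A2-selective rise fits a burst of fusion-derived peptides loading A2. The later, broad rise looks more like a transcriptional response to losing the fusion, interferon signalling or growth arrest with larger cells. Both are provisional with one line and predicted binders.

I'd go in this order:

- Repeat at 0, 2, 4, 8, 24 and 48 hours in three independent cultures, tracking fusion loss, viability and cell size. Keep dissociation identical, since 25% is a modest shift.
- Include an inactive degrader analogue and organoids lacking the degradable fusion. A rise in either points to a drug effect independent of fusion degradation.
- Measure HLA-A, HLA-B, B2M, TAP1, NLRC5 and a few interferon-stimulated genes. Peptide supply predicts flat RNA at four hours. If interferon genes rise later, try 1 µM ruxolitinib.
- Mutate the predicted anchor residues, checking that expression, function and degradation are preserved. Losing only the early rise would strongly support two mechanisms.

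If the mutations disrupt function, compare with fusion knockdown, which should reproduce the late effect without the peptide burst. Before claiming presentation, identify the peptides by A2 immunopeptidomics, which may need a 2D line for enough material. Then extend to two more A2-positive donors and, ideally, endogenous fusion levels, because overexpression may exaggerate the early effect.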